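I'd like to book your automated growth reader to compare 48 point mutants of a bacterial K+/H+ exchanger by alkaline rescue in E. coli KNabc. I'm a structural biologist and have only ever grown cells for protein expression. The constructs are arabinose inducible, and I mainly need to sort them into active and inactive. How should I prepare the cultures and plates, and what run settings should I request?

Request 37°C, continuous shaking and OD600 readings every 10 minutes for 24 hours. Book one pilot and three runs, each using a different colony per mutant.

Grow overnights with antibiotic in neutral LB without NaCl, since KNabc is sodium sensitive. Pilot wild type against empty vector in that broth with 100 mM HEPES, adjusted to pH 8.0 with Tris, and 0.002 to 0.2% arabinose. Start without KCl, which lets the vector control grow, while compensating with higher pH can stop active clones. Your exchanger may differ, so also pilot 87 mM KCl and pH 7.5 to 8.5.

Using the mildest condition that separates the controls, start 200 µL cultures at OD600 0.02 in clear, lidded, flat-bottomed 96-well plates. Put mutants, both controls and blanks in the inner 60 wells, with water around them. Run matching pH 7 plates to reveal toxicity, booking extra slots if needed.

Score curve area against the controls, and check inactive mutants' expression by western blot.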